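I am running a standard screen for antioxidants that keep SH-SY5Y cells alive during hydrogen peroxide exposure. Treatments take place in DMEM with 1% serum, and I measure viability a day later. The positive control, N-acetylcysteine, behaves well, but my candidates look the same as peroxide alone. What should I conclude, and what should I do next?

Survival readings arise from cells responding to peroxide and compound within a particular medium, and yours can leave real protection invisible. N-acetylcysteine succeeds there anyway, so conclude only that you detected nothing under these conditions.

Before discarding candidates or trying pretreatment, repeat with cells switched one day earlier to serum-free Neurobasal-A plus 0.4% antioxidant-free B27. Adjust peroxide to match the injury in parallel DMEM cultures, and add candidates at the same moment. Use 5 µM carnosic acid to check sensitivity. The supporting evidence is narrow, so test the compound-by-medium interaction in your own data.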